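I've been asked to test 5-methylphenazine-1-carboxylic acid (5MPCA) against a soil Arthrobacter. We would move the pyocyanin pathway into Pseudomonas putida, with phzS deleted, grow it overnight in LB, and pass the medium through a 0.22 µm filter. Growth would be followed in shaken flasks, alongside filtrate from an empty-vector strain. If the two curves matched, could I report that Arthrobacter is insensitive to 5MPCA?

Live producer cells overgrowing the target would be the obvious concern, but the filter removes them. What remains is an assumption that taking away a pathway's final enzyme leaves its penultimate product in the medium. Cells don't always oblige: the intermediate might be made poorly, or go somewhere else.

In P. aeruginosa, phzS mutants can give supernatant with hardly any 5MPCA. Production may need partly intact PhzS, or Pseudomonas may convert the compound, but neither is established, and labs disagree about the shortfall itself. Our design is exposed on both counts, with a full deletion in a related host. That's only a suspicion for P. putida, but matching curves could mean no dose, and I'd be wrongly reporting insensitivity.

Positive-mode LC-MS for m/z 239.0815, within 10 ppm, should settle it. If there's little, I'll switch to E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998. I'll grow that at 30 °C, under selection if the target tolerates it, and confirm production. Then I'll test dithiothreitol alone on Arthrobacter and, if it's tolerated, add 5 mM to all filtrates just before use to boost activity.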